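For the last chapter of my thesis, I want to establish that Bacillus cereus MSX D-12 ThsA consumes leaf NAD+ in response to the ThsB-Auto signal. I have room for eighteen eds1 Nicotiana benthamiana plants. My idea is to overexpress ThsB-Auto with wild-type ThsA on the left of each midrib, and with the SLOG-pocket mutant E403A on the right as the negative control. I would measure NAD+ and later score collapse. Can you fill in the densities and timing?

Change the right side of the leaf first. In this system, E403A depletes more NAD+ than unstimulated wild type with no ThsB present. So do K388A, K388E and R371A, and R371A visibly kills tissue in about five days. The likely reason is that pocket changes release the SLOG domain's restraint on the NADase. Low NAD+ on both sides could persuade you, wrongly, that the signal hardly matters.

Build your claim on catalytic mutants, each beside its functional partner, and judge E403A against wild type alone.

1. Divide the plants among three independent runs, using them at 4 to 5 weeks old.
2. Give the Agrobacterium about 3 hours in 10 mM MES (pH 5.60), 10 mM MgCl2 and 100 μM acetosyringone. Add p19 to every mix at OD600 0.05.
3. Infiltrate three pairs at 0.40 per partner. Wild-type ThsA with ThsB-Auto is the test, wild type with inactive ThsB-Auto E85Q lacks the signal, and ThsA N112A with ThsB-Auto lacks NADase activity.
4. In separate patches, infiltrate E403A, wild type, N112A, empty vector and the positive control SARM1-TIR, each at 0.80. Wild type alone lowers NAD+ mildly, so it is the reference that distinguishes excess activity from basal activity.
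5. After 40 hours, freeze and grind three 6-mm discs per sample. Add 300 μl cold lysis buffer, centrifuge for 5 minutes at 5000 rpm and 4°C, dilute 1:3 and measure NAD+.
6. Record death on days 5–6.

Expect sharp depletion and collapse with the functional pair, and survival with both control pairs. This shows that both catalytic activities are required, though not that the signal acts through the pocket. Expect E403A alone to leave less NAD+ than wild type alone, and report that as gain of function. For your main figure, put wild-type ThsA with ThsB-Auto E85Q on the right of the midrib.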